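How often does a mutant lack only what its label says? I've been reading about Rev, a horse virus protein that exports RNA from the nucleus. A mutation used to stop it associating with itself also disrupts its nuclear localisation. Export then fails even for RNAs that need little self-association, exaggerating that requirement.

Then there is a bacterial kinase that controls polysaccharide output. Changing its tail tyrosines to phenylalanine should imitate the unphosphorylated state, but can imitate the opposite, probably because the missing hydroxyl also holds subunits together. Both mutations seem to hit residues with a second occupation.

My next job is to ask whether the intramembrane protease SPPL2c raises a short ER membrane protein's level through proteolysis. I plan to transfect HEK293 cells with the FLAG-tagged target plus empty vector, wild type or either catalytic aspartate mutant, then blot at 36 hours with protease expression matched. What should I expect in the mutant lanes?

I too am trusting a label, "catalytically dead", when everything that relies on those side chains will go with them. Cleavage is my intended loss, like Rev's self-association. Contact with the target could be my unintended one, like the kinase's subunit contact. So both lanes may well drop to vector level even if nothing needs cutting. Unlike the kinase case, I would get the direction right, but I would invent a requirement for proteolysis.

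SPPL2c's aspartates can be needed to hold and protect a partner that it never cleaves, so I need an inactive enzyme that still has both. I'll add a PAL-motif mutant, checking that it is normally expressed and localised and leaves a known substrate uncut. It might disturb binding to my particular target, so I'll co-immunoprecipitate every construct and correct for target recovered. If all the mutants lose both binding and effect, the question stays open. If only the PAL mutant keeps both, I'll favour protective binding.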